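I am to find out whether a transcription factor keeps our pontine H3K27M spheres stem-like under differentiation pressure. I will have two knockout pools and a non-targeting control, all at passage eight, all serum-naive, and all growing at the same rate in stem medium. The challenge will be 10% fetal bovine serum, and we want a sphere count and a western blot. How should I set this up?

Anyone would ask whether the knockouts are simply unfit, but their matching growth rates put that largely to rest.

What I have yet to decide is when an empty field of view becomes a negative. Until enough time has passed, something slow looks exactly like something impossible. Weakly interacting proteins can sit in clear solution for hours before forming droplets, probably through slow nucleation, and an early photograph writes them off.

I could write off my controls that way. They will flatten along with the knockouts, and any new spheres may follow two to three weeks of increased death. After a fortnight I would see a modest difference at best, and dismiss a factor whose effect might be all or none.

So I will seed a million cells per uncoated T25, since resistant cells are rare, and carry on through the die-off. Half-medium changes twice weekly, with floaters returned, seem sensible. I will count floating spheres at four to five weeks, fixing the day with a control pilot, in ten random fields per flask across three experiments. For the blot, at week ten, spheres and adherent cells will go into separate tubes, because adherent controls can shut the factor off and look like knockouts.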